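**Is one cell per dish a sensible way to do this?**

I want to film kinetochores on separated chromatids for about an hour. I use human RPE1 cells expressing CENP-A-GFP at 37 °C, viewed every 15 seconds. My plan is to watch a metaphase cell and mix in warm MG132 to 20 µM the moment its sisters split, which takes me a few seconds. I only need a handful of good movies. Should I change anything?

Go ahead as planned. Dosing at onset fails when the drug has a long lag, as in Drosophila S2 cells, where you must treat many metaphases and keep those separating about 30–60 minutes later. You have RPE1 cells, in which 20 µM acts quickly enough when added at onset or 1–2 minutes before. Have the pipette loaded, because 1–2 minutes after onset is too late. Leave the drug in, and check that the chromatids remain separated and condensed long after untreated cells have reformed their nuclei.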